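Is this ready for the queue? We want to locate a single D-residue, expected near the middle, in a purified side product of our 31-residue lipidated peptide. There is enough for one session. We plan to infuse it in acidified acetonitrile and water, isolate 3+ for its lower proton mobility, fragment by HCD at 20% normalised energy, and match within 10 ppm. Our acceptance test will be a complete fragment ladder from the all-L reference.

Not quite. Your acceptance test uses only a sample that lacks the thing you are looking for. Such a test shows that a method produces signal, but it can pass just as easily when the method is blind to the difference of interest. A plausible physical argument doesn't close that gap.

Your ladder could be perfect while the side product gives no useful change. That happens with 3+ in a lipidated peptide of this length, whereas 4+ reveals central sites. Nobody knows why, and it is established for just one sequence on one instrument. Still, you risk losing your only session and wrongly deciding that the middle is all-L.

Switch to 4+, since lower proton mobility is no guarantee of better stereochemical contrast. Keep 20% energy and record about twenty spectra of each sample. Keeping fragment charges separate, normalise to the summed matched b and y intensities and subtract the reference. Use a t-test to find the strongest significant increase among the doubly charged y ions. If that is y(n), the likely D-residue is at 31 − n or one position earlier. Quote about three residues around those candidates, and leave the termini open if nothing rises.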